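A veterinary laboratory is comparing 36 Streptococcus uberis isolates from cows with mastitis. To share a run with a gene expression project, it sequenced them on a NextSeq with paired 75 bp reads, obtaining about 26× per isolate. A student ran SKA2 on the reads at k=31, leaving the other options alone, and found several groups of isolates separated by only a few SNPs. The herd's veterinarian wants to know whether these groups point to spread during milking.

Question 1. Can the small distances be taken at face value?

Answer. No, they are probably underestimates. SKA2 removes sequencing errors by requiring five observations of a k-mer, and real k-mers can fail that test too. For read length L, k-mer coverage is at most depth × (L−k+1)/L, here 26 × 45/75 = 15.6. That resembles 20× with 150 bp reads. The strict quality filter then rejects every k-mer containing a base below Q20, and a site must survive in both isolates being compared. A filtered alignment, which needs each site in most isolates, can lose more than half its true SNPs. Unconnected infections may therefore appear linked.

Question 2. How should the student redo the analysis?

Answer. The essential change is to let the observed counts set the threshold.

First, run `ska cov` on the reads at k=31, including the shallowest isolates. It fits the count histogram as w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is true k-mer coverage.

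Second, inspect the fit. The suggested cutoff is the first count where the true component outweighs the error component. The histogram's trough is a more sensitive choice at low depth.

Third, rerun `ska build` from the reads with that `--min-count`, probably near 3.

Fourth, compare each isolate's split k-mer total from `ska nk` with its genome size. Too few suggests dropout, and too many suggests errors or contamination.

Fifth, recompute distances, examine each pair's missing sites, and compare the groups across thresholds. If they remain unstable, sequence deeper or check against assemblies or read mapping.

Question 3. What should the veterinarian be told?

Answer. Give the new distances, depth and threshold, allowing for roughly a tenth of SNPs missed and an occasional false one. That allowance rests on simulations with longer reads, so check decisive pairs by mapping. SNPs in repeats or within 15 bases of another variant stay undetectable. Never scale up the old distances, because actual pairwise losses vary.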